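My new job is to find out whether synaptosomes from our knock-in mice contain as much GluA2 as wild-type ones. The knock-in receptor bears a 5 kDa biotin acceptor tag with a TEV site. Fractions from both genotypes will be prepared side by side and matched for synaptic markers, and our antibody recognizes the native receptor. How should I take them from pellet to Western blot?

Uneven enrichment is the obvious worry, but matching for synaptic markers covers that. What remains unmatched is the target itself, which is altered in only one group. Equal input cannot guarantee equal response from two versions of a molecule.

With GluA2, this small tag smears the band and can understate a normal amount, for reasons still unresolved. A direct blot could have me reporting poor delivery to synapses when delivery is fine.

I'll therefore compare the receptors after cutting off the tag. I'll solubilize the pellets in mild detergent, avoiding SDS, heat and cysteine-alkylating inhibitors, and give every sample, wild type too, a TEV aliquot and an identically incubated mock. These fractions need a pilot digest, which should end with no tag signal on the receptor and a single band near the wild-type position. Then I'll denature, run all four conditions together, and take synaptosomal abundance from the cleaved pair.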